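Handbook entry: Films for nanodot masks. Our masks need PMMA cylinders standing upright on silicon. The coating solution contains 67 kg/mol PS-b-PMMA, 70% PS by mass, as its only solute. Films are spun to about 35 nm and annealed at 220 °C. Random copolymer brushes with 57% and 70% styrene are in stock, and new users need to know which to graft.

1. Read the solution recipe. Large fractions of very short homopolymer can reverse the usual brush rules, probably because those chains gather at the substrate. This solution contains only copolymer, so the usual rules apply.
2. Graft the 70% styrene brush, because it orients neat PMMA cylinders vertically. The 57% brush suits neat lamellae.
3. Rinse away ungrafted chains to leave a clean brush, then coat and anneal as usual.
4. Inspect one film by SEM for the expected hexagonal dots, since this catches routine coating faults before pattern transfer.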